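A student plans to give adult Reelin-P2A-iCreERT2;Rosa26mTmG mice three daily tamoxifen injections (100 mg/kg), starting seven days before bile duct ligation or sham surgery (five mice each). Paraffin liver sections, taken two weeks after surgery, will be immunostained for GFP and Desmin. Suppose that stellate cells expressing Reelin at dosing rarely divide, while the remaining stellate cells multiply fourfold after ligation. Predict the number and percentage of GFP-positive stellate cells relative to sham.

CreERT2 is made in cells expressing Reelin and is held largely in the cytoplasm until tamoxifen allows it into the nucleus. There it removes the membrane Tomato cassette from the mTmG reporter and switches on membrane GFP. This change is permanent and inherited, so GFP marks the cells recombined around dosing and their descendants, whether or not they still express Reelin. Desmin identifies stellate cells of both the labelled and unlabelled populations.

Could recombination without tamoxifen add GFP-positive cells outside that window? Some leak is possible, but it is usually low with mTmG, which is a relatively hard reporter to recombine. Leak before surgery would be shared by both groups and would mostly mark the Reelin-expressing cells that tamoxifen labels anyway. To erase the predicted difference, the multiplying cells would have to switch on Reelin and recombine in large numbers, without tamoxifen, within two weeks. A low background rate falls far short of that.

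The prediction therefore follows from the growth of the two populations. If a fraction f of stellate cells is labelled, sham livers stay at f. After ligation, assuming little cell loss, the labelled cells remain at f while the rest grow to 4(1 − f), giving a labelled fraction of f/(4 − 3f). For example, 50 labelled and 50 unlabelled cells become 50 labelled and 200 unlabelled cells, a fall from 50% to 20%. A starting value of 20% would fall to about 6%, and one of 80% would fall to 50%.

**The total number of GFP-positive stellate cells will be about the same as in sham, but their percentage among Desmin-positive cells will be markedly lower**, because the expanding GFP-negative population dilutes them.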